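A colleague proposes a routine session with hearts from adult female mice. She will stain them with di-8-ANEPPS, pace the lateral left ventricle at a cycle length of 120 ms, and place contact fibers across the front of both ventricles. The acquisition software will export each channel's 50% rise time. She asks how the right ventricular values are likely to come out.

Expect some to read falsely late. Right ventricular upstrokes often end in a slow second phase that lifts the 50% level, and those sites average about 2 ms behind electrode times.

Please save the raw traces at 10 kHz, flag the two-phase upstrokes, and retime every channel at its Savitzky–Golay derivative peak. That removes roughly half the error. Report both timings. Where a 1–3 ms delay coincides with flagged traces, require confirmation from the steepest downstroke of unipolar electrograms at those sites before attributing it to conduction.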